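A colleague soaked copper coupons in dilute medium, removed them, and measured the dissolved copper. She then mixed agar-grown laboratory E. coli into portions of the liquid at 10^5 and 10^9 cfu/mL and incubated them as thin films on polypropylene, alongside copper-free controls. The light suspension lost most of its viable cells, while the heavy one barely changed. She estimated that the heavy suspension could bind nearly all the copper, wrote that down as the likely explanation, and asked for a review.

Her reading is sound. Such estimates can fail when the film lies on copper metal, where dense and dilute E. coli suspensions can show similar log reductions, possibly because ions keep dissolving. Laboratories differ on this, so anyone exposing cells on coupons should compare densities directly.

Her coupons came out before the cells went in. The liquid therefore held a finite amount of copper, with no metal to renew it or touch the cells. She should keep the binding explanation and report each reduction with its density, copper concentration, pre-culture and exposure time.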